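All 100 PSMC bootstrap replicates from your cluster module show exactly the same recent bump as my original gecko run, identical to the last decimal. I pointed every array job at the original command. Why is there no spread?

You have almost certainly run the same analysis 100 times. PSMC only resamples when given the -b flag, so your original command on the original input returns the same fit every time.

First cut the input into chunks for resampling, using the utility supplied with PSMC: `splitfa gecko.psmcfa > split.psmcfa`. Then have each job run `psmc -N25 -t15 -r5 -b -p "4+25*2+4+6" -o boot_${SLURM_ARRAY_TASK_ID}.psmc split.psmcfa`, substituting your original settings and your scheduler's task variable. Keep the run on the original input as the main curve.

Try two replicates and compare their final RS lines before launching the rest. If they still match, check the job logs to confirm that -b reached PSMC, and bypass the module's wrapper if it didn't. If the files differ but the curves coincide, the plotting step is probably reading one file repeatedly.

Test the bump before spending the cluster time, too. A sharp recent peak is a known artefact of merging the first four time intervals, as that common -p pattern does, but splitting them can also create one. Compare runs of the original input with "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". If the bump vanishes or moves while the older curve stays put, treat it as a probable fitting artefact and use the pattern that minimises single-step spikes for both the main run and the bootstraps. If it persists, check that repeats and sites above about twice the mean depth were masked, and look for it in a second gecko if you have one. Run all three patterns there too, since the best one can differ between animals.

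Once the replicates finish, concatenate them after the main result and plot with psmc_plot.pl, using your usual mutation rate and generation time. Expect them to fan out at the recent end, where one genome carries little information.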